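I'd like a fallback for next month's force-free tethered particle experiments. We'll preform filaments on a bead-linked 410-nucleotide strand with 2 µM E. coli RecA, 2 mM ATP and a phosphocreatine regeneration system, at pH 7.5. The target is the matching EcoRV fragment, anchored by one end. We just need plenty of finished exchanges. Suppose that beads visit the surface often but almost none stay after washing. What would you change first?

The usual suspect would be ATP running out, but your regeneration system takes care of that.

Frequent visits with no lasting product would make me ask what the incoming strand meets when it arrives. If it meets a short, fixed helix without any loose bases, contact seldom leads to exchange. The likely reason is that invasion is hard to get going, and torsional strain may contribute.

EcoRV cuts bluntly, so that describes your target. Near-total failure is the expected behaviour of such fragments at pH 7.5, even with healthy filaments. You could discard good protein, or add more beads and merely collect more fruitless visits. Lowering the pH to 6.5 helps, but only to about 5% of encounters, so I'd keep that for questions that require blunt ends.

Change the target first, giving it 35–40 single-stranded nucleotides at both ends that can pair with the invader. Amplify the full 410-nucleotide complement with a 5′ anchor and, using nested primers, a 334-nucleotide outgoing strand. In each PCR, phosphorylate the primer for the unwanted strand, then digest that strand with lambda exonuclease. Gel-purify, anneal, and gel-purify again, because leftover bare strands can hold beads without exchange. Stay at pH 7.5 and expect 10–20% of encounters to become stable, compared with about 1% without RecA. Count as finished only the roughly two-thirds that move like a full-duplex standard.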